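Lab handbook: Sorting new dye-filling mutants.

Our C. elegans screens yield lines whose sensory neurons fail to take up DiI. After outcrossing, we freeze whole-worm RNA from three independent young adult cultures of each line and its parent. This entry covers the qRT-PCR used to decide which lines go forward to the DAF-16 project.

1. Put DAF-16-repressed genes on every plate, starting with dod-24, dod-17 and C32H11.4. In young daf-10 adults, lowered targets make up most of the signature while sod-3 and mtl-1 stay flat, so requiring induction could discard useful lines.

2. Include sodh-1, sod-3, mtl-1, several reference genes and daf-2 control RNA. The control shows that induction is detectable.

3. Average −ΔΔCt separately for induced and repressed genes, because pooling hides the signal. Advance lines whose repressed genes fall together.

4. Keep bacterial conditions identical, because many of these genes respond to microbes.

5. Cross candidates into daf-16 and daf-12 nulls, since DAF-12 also controls these markers. Compare each double with its single null. Call a change DAF-16-dependent only if it shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.

6. Profile new lines genome-wide, especially before rejecting one. The panel rests mainly on one allele at one age and transfers only partly.

7. Test whether losing daf-16 suppresses the phenotype of interest, because expression does not establish function.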